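Does a cell that contains less of something necessarily make less of it? Analysts seeking metabolites that reproduce a drug's action cannot assume so. The active compound may dwindle inside treated cells, possibly through secretion, while remaining too dilute to be flagged in the medium. They should therefore inspect both places.

More generally, an inventory taken on one side of a membrane cannot separate gains from losses.

**Worked case**

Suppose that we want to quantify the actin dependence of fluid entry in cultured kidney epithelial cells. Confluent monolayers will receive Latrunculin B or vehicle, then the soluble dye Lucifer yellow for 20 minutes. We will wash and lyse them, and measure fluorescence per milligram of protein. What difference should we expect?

The lysate is just such an inventory, and it will exaggerate relative intake in whichever group loses less. The dye takes the metabolite's place, with fluid recycling as the outward route. If disrupting actin slows recycling, the monolayers could show a modest deficit, none, or even an excess despite impaired entry. Actin dependence would be underestimated.

Whether this happens in kidney cells must be tested, but there is a firm precedent. Drosophila S2R+ cells discharge about 40% of loaded dextran in 5 minutes. Latrunculin A inhibits discharge as well as uptake, so extended labelling hides an entry loss of over half.

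Begin with a pulse of about 1 minute, then add 3, 5 and 10 minutes at constant total drug exposure. Separately, load untreated monolayers for 2 hours, wash, and follow early release in drug or vehicle. If both directions are inhibited, the drug should slow release and produce an early deficit that fades.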